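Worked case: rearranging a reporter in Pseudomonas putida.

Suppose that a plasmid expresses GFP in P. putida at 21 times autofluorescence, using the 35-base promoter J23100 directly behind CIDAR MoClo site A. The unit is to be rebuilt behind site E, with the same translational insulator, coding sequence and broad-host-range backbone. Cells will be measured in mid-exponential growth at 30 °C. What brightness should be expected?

The usual worry, that an E. coli promoter may not function in this host, is answered by the fluorescence of the existing plasmid.

Less obviously, the part being moved is so short that its surroundings may belong to its working surface. A protein that binds across the edge of a part encounters different DNA after each move, so an unchanged sequence need not have an unchanged activity.

Here the protein is RNA polymerase, which contacts DNA upstream of the -35 box, and the altered DNA is the four-base scar. Such contacts probably explain why J23100 in E. coli is about 12.5-fold weaker behind E than behind A. A translational insulator acts too late to help. P. putida has a similar polymerase, so a shift is worth suspecting, although its size and direction must be measured. A tenfold fall would leave 1 + 20/10, or three times autofluorescence, and could be mistaken for a faulty assembly.

The original brightness therefore cannot be assumed, because a scar alone can shift expression more than tenfold. Measure the A and E versions side by side in P. putida. If the change is intolerable, keep A or try the E. coli remedy. Avoid trusting a spacer designed to be neutral, as these give variable expression. Insert 36 random bases between the worse scar and the promoter, screen about two 96-well plates against the original level, and retest and sequence the matches. A successful spacer should hold that level behind either junction.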